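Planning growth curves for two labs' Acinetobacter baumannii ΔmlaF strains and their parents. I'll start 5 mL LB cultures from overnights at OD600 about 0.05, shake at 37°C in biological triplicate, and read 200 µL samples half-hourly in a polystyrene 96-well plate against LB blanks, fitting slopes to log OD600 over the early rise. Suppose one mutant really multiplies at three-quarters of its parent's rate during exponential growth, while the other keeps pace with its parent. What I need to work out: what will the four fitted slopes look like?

I'm measuring scattered light, so I first need to ask whether it will rise at the same rate as cell number. An mlaF deletion disturbs the envelope, and the mutant cells could be larger, rounder or more prone to chaining. But a constant difference in scattering per cell only multiplies OD by a constant, which moves the intercept of the log plot and leaves the slope alone.

To hide the defect, scattering per cell would have to keep increasing. Over three parental doublings, the parent rises eightfold and the slow mutant about 4.8-fold, so the mutant would need to gain roughly 70% more scattering per cell than its parent within that window. Cells do enlarge on leaving stationary phase, but the parents do too, and I have no reason to expect such a large progressive difference. Debris is an even weaker candidate, since lysed cells scatter much less than intact ones.

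I also wonder about the fitting window. With the short path through 200 µL, the first readings will be only a few hundredths above the blank and may include some lag, while later ones will bend as oxygen becomes limiting. Assuming a parental doubling time of roughly 30 minutes, I should still get about four or five useful points between those limits, enough to see a 25% difference when I fit the straight portion.

So I expect three similar slopes, provided the two parents grow alike, and one that is clearly shallower. The slow mutant's slope will be about 0.75 times its own parent's, and the other mutant's will match its parent's. For illustration, parents doubling every 30 minutes would give natural-log slopes of about 1.39 per hour, as would the unaffected mutant, while the slow mutant would give about 1.04 per hour, a 40-minute doubling time.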